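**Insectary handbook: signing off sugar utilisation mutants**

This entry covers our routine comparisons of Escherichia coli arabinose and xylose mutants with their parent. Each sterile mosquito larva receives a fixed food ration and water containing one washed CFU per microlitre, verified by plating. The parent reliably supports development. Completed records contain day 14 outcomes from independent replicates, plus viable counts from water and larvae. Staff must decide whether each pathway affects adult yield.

1. Compare each mutant directly with its parent using the binomial model adult ~ strain + (1 | replicate), correcting for multiple comparisons. Inocula near 10⁸ CFU/mL can conceal defects, probably by supplying nutrients, but ours equals 10³ CFU/mL and must grow on the diet. No retest at another dose is needed.
2. Check viable counts before interpreting a deficit, because poor growth or colonisation could explain it. Confirm hits by complementation.
3. Record "dispensable" only when the confidence interval excludes a meaningful loss. State the dose and diet, because the conclusion depends on both.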